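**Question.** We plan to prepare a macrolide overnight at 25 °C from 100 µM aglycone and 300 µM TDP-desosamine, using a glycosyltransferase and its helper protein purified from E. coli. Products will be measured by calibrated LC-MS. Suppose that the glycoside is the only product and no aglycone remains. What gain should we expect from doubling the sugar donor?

**Model answer.** Sufficiency is being inferred from complete conversion, which can mislead when several users share a supply. Sharing can carry hidden costs, as when peptides pooled in an assay well lose antibody signal, probably by diluting one another on the surface. In living E. coli producers, host pathways drain the sugar precursor, and polyketide output can inexplicably collapse without aglycone appearing. Only comparison with an aglycone-only strain exposes that loss.

However, this requires aglycone production that can vary. Our reaction contains a fixed charge of aglycone, no synthase and no competing pathways. Mass balance caps the product at 100 µM, which is already reached.

Expect no gain. Keep the donor concentration as planned, and scale up the whole reaction if more macrolide is needed.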